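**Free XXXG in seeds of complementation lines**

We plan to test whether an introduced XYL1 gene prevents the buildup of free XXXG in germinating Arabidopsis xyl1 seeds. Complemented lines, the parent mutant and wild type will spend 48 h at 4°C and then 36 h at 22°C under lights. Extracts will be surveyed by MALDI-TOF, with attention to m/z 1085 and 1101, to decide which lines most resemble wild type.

1. **Extract without glycanase, adjusting to 70% ethanol.** Digestion would release wall fragments and obscure the free pool.

2. **Include wild-type seeds spiked with unmodified XXXG before grinding.** Germinating xyl1 seeds give extracts containing oxidized XXXG. Whether the oxygen is acquired in the seed or at the bench remains open, and the spike controls for oxidation during handling.

3. **Never book a routine MALDI peak at 1101 as unmodified XXXG.** This is the most important rule. The oxidized sugar with sodium (1101.333) and the unmodified sugar with potassium (1101.312) are too close to resolve. Until the peak is checked, record it as one, the other or a mixture.

4. **Respot with sodium in excess.** This costs little and should suppress a potassium adduct in favor of 1085. A peak that survives needs the following steps.

5. **Run size-exclusion LC into high-resolution negative-mode MS.** Elute with 50 mM ammonium formate and 0.1% formic acid. Deprotonated ions carry no metal, so the two sugars now sit 16 Da apart.

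6. **Plot both 1061.341 and 1077.336.** In the parent mutant, expect the first, unmodified XXXG, to be scarcely visible and the second to be stronger. Following 1061 alone could make an uncomplemented line look rescued.

7. **Confirm 1077 by fragmentation.** Oxidized XXXG sheds 136 Da by cross-ring cleavage, whereas ordinary XXXG sheds 120. Look for the product at 941, accompanied by 131, 149, 293, 353 and 647. A faint, sporadic ion at 1239 in the full scan should be noted only as probable oxidized XXLG.

8. **Measure the two areas individually.** Scale them to sucrose when it is constant across lines. The oxidized form may give much more signal per mole, so quote no molar shares without standards.

9. **Judge each line on both signals.** Select those in which the oxidized and unmodified forms are each at wild-type levels.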